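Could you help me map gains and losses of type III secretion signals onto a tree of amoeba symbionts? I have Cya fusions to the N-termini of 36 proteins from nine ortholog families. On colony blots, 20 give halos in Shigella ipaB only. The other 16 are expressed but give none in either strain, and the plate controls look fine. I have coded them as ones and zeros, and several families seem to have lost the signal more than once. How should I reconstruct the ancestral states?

Settle the 16 zeros before fitting anything. A secreted fusion can fail to form a halo despite good expression and working controls, and each false zero can create a loss on your tree. Among likely substrates, many or even most blanks may prove positive, though only retesting will tell for your set.

1. Keep the 20 positives. Grow all 16 remaining fusions to exponential phase in liquid, in both ipaB and mxiD, with known secreted and non-secreted fusions alongside. Do not select them by prediction score, because software also misses signals.
2. Separate cells from medium, concentrate the medium about 25-fold relative to the pellet, and immunoblot both for Cya.
3. Reprobe every construct. Require cAMP receptor protein to stay in the pellet and IpaD to reach the ipaB supernatant.
4. Weigh release against expression, or you may trade false losses for false gains. Calculate (S/c)/(S/c + P) from unsaturated supernatant and pellet intensities, where c is the supernatant-to-pellet ratio of culture volumes loaded. Use your reference fusions for comparison, since there is no established cutoff.
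5. Code a clear share released only by ipaB as one. Code no release, or just a trace of a very abundant fusion, as zero. Code failed expression, failed controls or mxiD release as missing. Note the assay behind each entry.
6. Align the surviving zeros with their orthologs and recheck start codons. Fusing the wrong segment can also mimic a loss.
7. Now reconstruct states by parsimony or a two-state likelihood model, and see whether the inferred events survive coding the missing entries either way.

Include fusions from cytosolic symbiont proteins to check false positives. Describe the mapped trait as recognition by Shigella, since fusions can present real signals poorly and host delivery requires separate evidence.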